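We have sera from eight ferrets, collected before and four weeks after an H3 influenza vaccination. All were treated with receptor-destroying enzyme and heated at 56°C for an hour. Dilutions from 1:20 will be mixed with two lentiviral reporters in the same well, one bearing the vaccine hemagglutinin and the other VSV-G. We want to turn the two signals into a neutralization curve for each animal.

The natural first move is to divide the hemagglutinin signal by the VSV-G signal. Relative to no-serum wells, that ratio equals T/S, the target's surviving fraction over the standard's. It gives T only when S = 1. Ferret serum can neutralize VSV-G nonspecifically despite heat and enzyme treatment, and S = 0.5 would double apparent infectivity.

Start instead with RdPro, a modified RD114 envelope; for mice, either is reasonable. Evidence is thin, so titrate immune and pre-immune sera against the standard first, requiring S near 1 throughout, with no dose-dependent trend.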